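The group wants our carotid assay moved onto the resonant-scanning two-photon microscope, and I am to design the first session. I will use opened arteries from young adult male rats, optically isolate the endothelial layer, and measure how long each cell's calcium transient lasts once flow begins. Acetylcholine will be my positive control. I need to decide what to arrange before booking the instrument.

First I must arrange euthanasia by approved CO₂ overdose, which keeps the flow response intact. Euthatal at 200 mg/kg intraperitoneally would also serve. Pentoject, although it too is pentobarbital, nearly extinguishes flow-evoked calcium signalling in rat carotid endothelium, and better optics cannot recover transients that never occur. Because acetylcholine still works in that tissue, my positive control would look fine while I wasted days adjusting the scanner. I will mark the animal request "CO₂ only, no Pentoject" and then book the microscope for the same morning.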